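Residues seldom have only one duty, so replacing them to abolish one property can abolish another.

Consider a bacterial kinase that controls polysaccharide production. Swapping its tail tyrosines for phenylalanine prevents their phosphorylation, but probably also breaks a contact between subunits. The mutant can therefore behave as though phosphorylated, reversing the interpretation.

In the splicing protein TDP43, wholesale replacement of aromatic residues stops droplet formation. It also eliminates tryptophans that help splicing independently, so droplets receive undeserved credit. Both experiments change two things while counting one.

Exercise.

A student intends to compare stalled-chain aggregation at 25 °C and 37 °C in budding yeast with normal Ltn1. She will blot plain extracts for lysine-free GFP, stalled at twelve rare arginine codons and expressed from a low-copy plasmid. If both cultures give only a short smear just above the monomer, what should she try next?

Solution. Her reporter is another wholesale substitution, and could likewise have an uncounted effect. Blocking ubiquitylation is the counted one, and the short smear fits the expected addition of alanine-threonine tails. The uncounted one is that lysine-free GFP accumulates poorly, possibly because it misfolds. Its aggregates escape detection in plain extracts, so she could wrongly decide that none form at either temperature.

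Lysine removal permits tailing without guaranteeing visible aggregates. She should rebuild with a carrier that tolerates it, the Protein A ZZ domain, and stall this with a hammerhead ribozyme. Either change may matter, so she needs to make both. After checking that stop-codon controls with and without lysines give similar bands, she should confirm a much slower aggregate smear under standard growth conditions, and only then compare temperatures.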